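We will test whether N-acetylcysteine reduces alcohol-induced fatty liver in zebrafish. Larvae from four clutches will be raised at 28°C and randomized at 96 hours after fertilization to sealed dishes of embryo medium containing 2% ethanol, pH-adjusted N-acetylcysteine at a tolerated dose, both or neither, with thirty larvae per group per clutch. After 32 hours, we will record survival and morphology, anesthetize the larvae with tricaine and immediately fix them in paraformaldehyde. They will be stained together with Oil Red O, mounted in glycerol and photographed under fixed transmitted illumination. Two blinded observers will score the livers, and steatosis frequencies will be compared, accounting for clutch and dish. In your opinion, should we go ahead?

Sealing the dishes keeps ethanol in but also keeps fresh air out, so we can start with the oxygen budget. A larva uses roughly 5 to 10 nanomoles an hour, so thirty need about 5 to 10 micromoles over 32 hours. An ordinary dish with 30 mL of medium holds about 7 micromoles in solution, and just 20 mL of air above it adds around 170. With shallow medium and normal headspace, we have a wide margin. Even complete oxidation of 1 millimolar N-acetylcysteine to its disulfide would consume only about 8 micromoles more.

Could the drug simply remove the exposure? Two percent ethanol is roughly 340 millimolar, hundreds of times a likely drug concentration or more, and the two do not react appreciably in the bath. Some thiol will oxidize during incubation, but in simple medium near neutral pH we would expect that over many hours to days, leaving meaningful exposure while injury develops. Adjusting the pH removes the obvious acidity artefact.

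We also need to compare the treatment window with the food supply. The liver is functional at about 96 hours, and we finish at 128, around the time yolk is running low but before prolonged fasting should cause much steatosis. Untreated larvae reveal that background, while the drug-only group and the survival and morphology records help expose developmental delay or combined toxicity.

Finally, minutes in tricaine are too brief to shift fat accumulated over 32 hours appreciably. Paraformaldehyde fixation and glycerol mounting preserve neutral lipid, and staining together limits batch differences. Oil Red O also stains residual yolk, but the liver can be distinguished anatomically at this age. Dye saturation matters little because we are scoring the frequency of steatosis.

The remaining risks look small against the controls already included, and I am fairly confident we can go ahead as planned.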